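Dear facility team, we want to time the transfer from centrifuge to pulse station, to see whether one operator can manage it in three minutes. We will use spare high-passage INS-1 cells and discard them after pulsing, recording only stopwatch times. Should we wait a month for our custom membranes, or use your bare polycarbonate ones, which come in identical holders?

Reply: Passage number might worry us elsewhere, but you aren't measuring anything about the cells.

Pulsing so soon after a spin does demand quick adhesion, since cells that are merely pushed against pores probably seal badly. On bare polycarbonate, INS-1 cells receive very little plasmid this way, and much more on alumina, so a delivery experiment would hinge on the surface.

Your cells may well seal poorly too, but that cannot change a stopwatch reading. The holders are identical, so the operator makes the same movements with either membrane. Use our bare ones this week, rehearse the complete transfer several times, and see whether it stays under three minutes.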